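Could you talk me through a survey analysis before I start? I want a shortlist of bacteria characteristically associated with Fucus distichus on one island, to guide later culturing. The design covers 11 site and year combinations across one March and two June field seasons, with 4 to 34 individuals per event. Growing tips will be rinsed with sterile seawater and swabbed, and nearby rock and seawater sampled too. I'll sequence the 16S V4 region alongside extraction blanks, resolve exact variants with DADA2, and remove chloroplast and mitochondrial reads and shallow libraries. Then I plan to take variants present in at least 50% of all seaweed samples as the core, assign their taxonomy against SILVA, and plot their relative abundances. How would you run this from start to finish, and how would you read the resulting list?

I picture a bacterium that is common on this shore. Each tide washes it over rock and Fucus alike, it sticks to a tip, stays through the rinse and ends up on my swab. It could easily appear on half the tips without any preference for seaweed. Rinsing removes loose cells and blanks reveal reagent contaminants, but neither excludes this generalist. Since the proposed rule never uses the rock or water samples, I would expect such organisms on the list.

Then I picture a true associate that flourishes only in June or at one site. An event with 34 individuals carries 8.5 times the weight of one with four, and two of the three seasons are in June. It could pass the pooled threshold on a few large collections, while a bacterium consistent across many small ones fails. That imbalance is large enough to change membership, although nearly universal variants will survive either way.

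I would run DADA2 with error learning for each sequencing run, merge reads and remove chimeras. I would assign SILVA taxonomy at that point, because organelle removal needs it, then screen against the blanks and drop libraries with too few bacterial reads. Next I would calculate prevalence within each event and compare each variant's relative abundance on Fucus with both local rock and water, using an indicator analysis with permutations restricted within events. I would shortlist variants that are prevalent and enriched in most events, including both March and June, and plot them by event and habitat.

The pooled 50% list would tell me what is commonly detected on these tips, probably mixing host associates with shore generalists and missing some patchier specialists. For culturing, I would prioritise variants that pass both the frequency and enrichment criteria, then those repeatedly enriched but less prevalent, and match isolates back by V4 sequence.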